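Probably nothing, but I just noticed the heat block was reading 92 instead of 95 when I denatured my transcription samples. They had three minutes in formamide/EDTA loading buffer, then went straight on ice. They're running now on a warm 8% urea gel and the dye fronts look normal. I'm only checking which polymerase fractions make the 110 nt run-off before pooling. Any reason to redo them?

No, there's no reason to redo them. Three minutes at 92 °C in formamide/EDTA is plenty to denature a 110 nt RNA. Formamide lowers the melting temperature considerably, which is why many protocols heat to only 70 to 90 °C, and the warm urea gel will keep the RNA denatured as it runs.

Let the gel finish as planned. On an 8% denaturing gel, xylene cyanol runs at roughly 75 nt, so your run-off should sit above it. Stopping when the bromophenol blue is near the bottom will give you enough separation.

Then pool the fractions that give a strong, clean band at the right size. All the samples had the same heating, so the comparison is fair. If a side fraction shows much more smearing below the run-off than its neighbors, keep it separate, since it may carry RNase.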